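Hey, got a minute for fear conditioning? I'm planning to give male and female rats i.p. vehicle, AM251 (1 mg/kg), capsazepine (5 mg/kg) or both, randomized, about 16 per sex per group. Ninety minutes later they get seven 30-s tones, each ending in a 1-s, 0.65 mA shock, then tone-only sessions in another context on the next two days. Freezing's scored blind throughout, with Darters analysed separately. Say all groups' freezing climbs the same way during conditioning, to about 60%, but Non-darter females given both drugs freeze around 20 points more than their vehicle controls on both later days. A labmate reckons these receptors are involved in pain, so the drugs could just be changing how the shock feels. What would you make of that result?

Your labmate's right that CB1 and TRPV1 are involved in pain, and the drugs are on board for the shocks. But for that to explain an extra 20 points, the combination would have to make the shock feel substantially stronger. I'd then expect freezing to climb faster or higher during conditioning. You've got seven trials of matching curves, and at 60% there's room to see an increase. Freezing isn't a precise pain assay, so a small sensory change could slip by, but that's a poor explanation for such a large later difference. Blocking TRPV1 would, if anything, tend to dull pain, and on the days the groups separate, nobody's getting shocked.

So I'd read it as an effect on fear memory. Blocking both receptors around conditioning leaves Non-darter females with stronger conditioned freezing on both later days, despite apparently normal acquisition.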